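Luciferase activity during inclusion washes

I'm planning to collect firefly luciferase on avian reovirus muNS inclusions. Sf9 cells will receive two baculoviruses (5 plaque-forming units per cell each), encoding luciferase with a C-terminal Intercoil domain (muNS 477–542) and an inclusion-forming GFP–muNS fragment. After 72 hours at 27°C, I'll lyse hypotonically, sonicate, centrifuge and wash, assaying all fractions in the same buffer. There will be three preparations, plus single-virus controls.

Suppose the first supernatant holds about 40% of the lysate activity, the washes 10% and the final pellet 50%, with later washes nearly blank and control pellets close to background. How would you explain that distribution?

The muNS fragment assembles into dense cytoplasmic inclusions, and the Intercoil domain lets a tagged protein associate with them while remaining folded. After lysis, bound luciferase sediments with the inclusions and free luciferase stays in the supernatant. Washing then removes the liquid carried in the pellet, along with anything loosely attached.

Your distribution therefore means that about half of the measured activity is stably associated with inclusions. The 40% in the first supernatant is enzyme that was never captured or was released during lysis, perhaps with some on fragments too small to pellet. Limited binding capacity or an equilibrium between free and bound enzyme could each leave that much. Failed co-infection should contribute little, since at 5 plaque-forming units per cell, roughly 99% of cells should receive any given virus. The 10% in the washes is carried-over or weakly held enzyme, and the nearly blank later washes show that the remainder is not steadily leaching out.

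Could the pellet activity simply be aggregated luciferase or enzyme in unbroken cells? Either would also appear in the luciferase-only pellet, which is close to background, so neither explains a 50% recovery. The inclusion-only control likewise shows that the scaffold contributes no signal.

With the fractions adding up to the starting activity, there is no sign of appreciable inactivation during handling. You would have active, wash-resistant luciferase on the inclusions, at about 50% yield by activity.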